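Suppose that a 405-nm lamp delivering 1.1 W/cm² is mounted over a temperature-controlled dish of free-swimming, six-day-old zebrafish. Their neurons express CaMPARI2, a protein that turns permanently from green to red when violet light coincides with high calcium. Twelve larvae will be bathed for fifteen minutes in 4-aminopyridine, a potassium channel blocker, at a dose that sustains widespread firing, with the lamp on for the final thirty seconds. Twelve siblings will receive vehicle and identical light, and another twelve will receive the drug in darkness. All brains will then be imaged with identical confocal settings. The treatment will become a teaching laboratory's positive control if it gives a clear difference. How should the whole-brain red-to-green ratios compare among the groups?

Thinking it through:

The lamp supplies 1.1 W/cm² for thirty seconds, or 33 J/cm², which is enough to convert calcium-bound CaMPARI2 appreciably in a small, translucent brain. It also delivers energy that could become heat and excite neurons regardless of treatment. Water absorbs very little at 405 nm, however, and heat absorbed by pigment diffuses across half a millimetre in a couple of seconds. In a temperature-controlled dish, I would not expect enough warming to activate the whole brain.

Violet light is also a visual stimulus, so vehicle larvae will see it and may startle or swim away. Their visual and motor circuits should convert somewhat, along with spontaneously active neurons. But CaMPARI2 converts slowly at low calcium, and intermittent activity in some circuits should give a much lower whole-brain average than sustained firing across most of them. That raises the baseline without closing the gap.

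Besides driving firing, 4-aminopyridine changes swimming and could leave larvae convulsing or tilted. Under a lamp covering the dish, posture should alter exposure only modestly. The compound absorbs mainly in the ultraviolet, well below 405 nm, so it should neither shade the brain nor add red fluorescence. Prolonged excitation might exhaust neurons, but this dose is stated to sustain firing, so calcium should be high during the final thirty seconds.

Calcium binding also dims CaMPARI2, which could matter if the drug is still acting during imaging. Both colour forms dim, though, so the ratio largely cancels this, as it does differences in expression. Dimming cannot create red protein, and the drug-treated dark group will reveal any apparent ratio change that occurs without the lamp.

I expect, with good confidence, that drug plus light will give clearly the highest red-to-green ratio, vehicle plus light a lower one with some regional conversion, and drug in darkness a value near background. The experiment can proceed as described and should make a sound positive control for the class.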